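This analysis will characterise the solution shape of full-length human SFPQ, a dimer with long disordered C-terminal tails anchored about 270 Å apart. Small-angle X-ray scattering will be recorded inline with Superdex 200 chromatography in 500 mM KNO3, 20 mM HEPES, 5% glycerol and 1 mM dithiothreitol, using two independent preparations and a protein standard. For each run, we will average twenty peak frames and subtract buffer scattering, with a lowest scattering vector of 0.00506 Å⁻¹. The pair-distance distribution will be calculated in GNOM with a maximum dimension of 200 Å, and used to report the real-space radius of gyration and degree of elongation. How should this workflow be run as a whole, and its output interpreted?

A distribution calculated with a maximum dimension of 200 Å should not be reported as the shape of this dimer. It will understate the radius of gyration and elongation, so the limit must be determined from the data first.

The tail anchors alone are about 270 Å apart, and the disordered tails can reach well beyond them. GNOM forces the distribution to zero at whatever limit it is given, so a 200 Å setting excludes distances that are really present. Likely signs are an abrupt fall at the endpoint, oscillations and a poor fit at the lowest angles. Both preparations would share this error, and the protein standard would not reveal it.

The data collection can stay as planned, since the lowest scattering vector supports dimensions up to about π/q, or 620 Å. We will confirm that the radius of gyration is steady across the averaged frames and that the molecular mass fits a dimer. We will then scan maximum dimensions from roughly 300 to 550 Å, choosing the smallest that fits the low angles and lets the distribution approach zero smoothly. The real-space radius should agree reasonably with a Guinier estimate from the lowest angles, although flexible chains often give a slightly larger real-space value.

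We will report that radius with an approximate maximum dimension, and read a long tail as an elongated ensemble in this high-salt buffer, using a dimensionless Kratky plot to assess flexibility.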